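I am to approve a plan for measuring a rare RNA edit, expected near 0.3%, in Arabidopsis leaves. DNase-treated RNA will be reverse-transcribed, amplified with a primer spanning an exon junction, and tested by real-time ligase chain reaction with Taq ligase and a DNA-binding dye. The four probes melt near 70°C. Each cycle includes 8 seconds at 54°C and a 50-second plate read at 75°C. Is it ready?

Genomic DNA diluting the edited fraction is the familiar worry, but the DNase and junction primer take care of that.

I'm less comfortable with a long stretch in which heat alone is trusted to keep an active enzyme from its substrate. Heat makes binding brief without wholly preventing it, and an irreversible reaction can collect those brief events one by one. Repeated copying then makes them visible.

Here the stretch is the plate read, and nearly all the template represents unedited RNA. If ligase joins probes that alight on it, or on each other, unedited controls will cross threshold early. Real editing at 0.3% could sink into that background, and we would report none.

In pooled genomic SNP assays, false joining probably does continue 5–10°C above predicted probe Tms, and prolonging the read by ten seconds can raise detection and quantification limits some threefold. Our input is also an amplicon, so I suspect the same, but I don't know the size for these probes.

Before approving, I'll ask for one probe on each strand to be shortened to a Tm of 65–67°C, and for the read to be cut to the least the instrument handles reliably. We'll test that against 50 seconds, each with known mixtures and about 25 reactions on a cloned unedited sequence. If I'm right, the brief read should separate low mixtures from controls better. We'll use it on leaves once the control mean threshold cycle, minus ten standard deviations, corresponds to less than 0.3%.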